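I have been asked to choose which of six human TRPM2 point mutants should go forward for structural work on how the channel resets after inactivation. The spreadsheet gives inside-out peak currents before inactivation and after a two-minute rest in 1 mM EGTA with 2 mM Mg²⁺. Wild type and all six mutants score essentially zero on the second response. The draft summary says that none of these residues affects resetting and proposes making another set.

What catches my eye is that wild type also scores zero, in a bath retaining nanomolar Ca²⁺. Inactivated human TRPM2 seems to hold Ca²⁺ even at that level, so real differences could be hidden. Before discarding any mutant, I'll remeasure in 10 mM CDTA with neither Mg²⁺ nor ADP ribose, which should bring free Ca²⁺ down to low picomolar and release part of the population. That rescue has only qualitative support, so I'll first confirm it on wild type against an equal EGTA rest in the same patch. Then I can rank mutants by recovery speed and plateau.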